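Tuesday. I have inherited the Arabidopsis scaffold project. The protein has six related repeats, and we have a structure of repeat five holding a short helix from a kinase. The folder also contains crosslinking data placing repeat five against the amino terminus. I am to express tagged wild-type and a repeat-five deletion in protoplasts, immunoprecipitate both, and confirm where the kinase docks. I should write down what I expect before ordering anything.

My first instinct is that the band will vanish, but that assumes the other repeats stay as they were. Those crosslinks suggest repeat five helps hold the scaffold shut. Recovery below saturation goes roughly as the sum of accessible fraction over Kd for every site, so I could lose one term and enlarge five. If wild-type is mostly closed and other repeats bind, I expect the deletion to beat it. A destabilising point mutation could do the same.

I therefore need to test necessity from the kinase side, with alanines at the helix's most buried hydrophobic positions. That should remove binding to both scaffolds.

I will also rank the individual repeats with AlphaFold Multimer, provided known binding and non-binding controls separate, and test candidates as short fragments beside repeat five and a predicted negative.

The full-length comparison needs three experiments at least, normalised to captured bait. Wild-type may barely clear the tag-only lane.

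Precedent here is thin. Before writing "opened", I want an independent activating mutation tested alone and combined with the deletion.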